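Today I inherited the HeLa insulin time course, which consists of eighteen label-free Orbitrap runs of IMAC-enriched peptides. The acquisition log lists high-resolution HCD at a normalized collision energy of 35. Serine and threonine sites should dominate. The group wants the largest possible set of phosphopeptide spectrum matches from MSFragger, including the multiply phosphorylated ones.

My instinct is to cover retention and loss by combining variable phosphate with labile offsets. But little phosphate survives this energy, so intact forms contribute little, and offsets alone should yield about 15% more matches. The combination would only catch up around energy 25.

I will therefore untick variable phosphate and enter 0, 79.96633, 159.93266 and 239.89899 as labile offsets on S, T and Y, with delta mass localization and a fragment remainder of −18.01056. Multiple phosphates need no exception, since their total explains the precursor and the stripped fragments reveal the sequence.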